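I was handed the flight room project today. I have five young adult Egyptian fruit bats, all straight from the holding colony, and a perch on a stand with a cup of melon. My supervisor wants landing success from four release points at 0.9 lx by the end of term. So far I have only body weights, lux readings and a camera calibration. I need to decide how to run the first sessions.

My instinct is to use 0.9 lx from day one, but these bats don't know the room. They probably learn locations by sight, so they could fail to learn in light that would be adequate once the perch is familiar. I'll start at about 28 lx and train each to 80% success on two consecutive days. Then I'll leave the stand exactly where it is, dim to 0.9 lx, and require that score again before collecting data. The evidence is slim, so I'll plot each bat's progress across the change.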